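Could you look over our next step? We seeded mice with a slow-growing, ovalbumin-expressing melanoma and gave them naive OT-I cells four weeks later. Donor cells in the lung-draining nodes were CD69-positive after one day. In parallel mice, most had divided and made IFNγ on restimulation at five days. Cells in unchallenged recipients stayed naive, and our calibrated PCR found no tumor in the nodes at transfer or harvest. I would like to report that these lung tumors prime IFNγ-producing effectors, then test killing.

Dismissing this as an injection artifact would throw away a sound result. That concern applies to transfers about a day after tumor inoculation, when dying cells probably boost priming. Your tumors had been in place for four weeks, so the inoculum debris was long gone.

Established melanoma lung nodules, even stable ones, can activate CD8 cells in clean nodes while yielding little IFNγ. However, results differ between labs, so each model needs checking, and your experiment did exactly that. Report effector priming for this model, confirm it in your usual repeat, and proceed to the killing assay.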